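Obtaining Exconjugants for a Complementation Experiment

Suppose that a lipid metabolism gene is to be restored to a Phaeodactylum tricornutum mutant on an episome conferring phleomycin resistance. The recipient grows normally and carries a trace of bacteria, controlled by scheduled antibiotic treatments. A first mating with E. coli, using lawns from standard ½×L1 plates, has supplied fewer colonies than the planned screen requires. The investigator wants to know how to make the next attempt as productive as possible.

The first change belongs four days before the mating. Recipients cultivated with 5% LB in their agar become about twice as numerous, and an equal number of them produces about twice as many exconjugants. Simply concentrating cells from unsupplemented plates misses the second advantage. The cause may be altered diatom physiology, but this is unproven. Although LB can feed bacteria, a trace of them is no ground for leaving it out.

1. Prepare one medium for both growth and mating. Sterilise 10 g agar in 450 mL water by autoclaving, and at 50°C mix in 500 mL sterile L1 and 50 mL LB.
2. Cultivate the diatoms on it for four days at 18°C with illumination.
3. Rule out bacterial overgrowth microscopically, and suspend the harvest at 5 × 10⁸ cells/mL.
4. Collect 50 mL of donor culture at OD600 0.8–1.0 and resuspend the pellet in 600 µL SOC.
5. Spread a mixture of 200 µL diatoms and 200 µL donor, and incubate unlit for 90 minutes at 30°C.
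6. Restore growth conditions for two days. Immediate selection leaves almost no colonies, although some obtained after full recovery may be siblings.
7. Replate on ½×L1 agar containing 20 µg/mL phleomycin and wait 7–10 days.
8. Passage the colonies, establish that no donor grows on LB at 37°C, and recover the episome by transforming E. coli with extracted DNA.

The vector needs adjacent CEN6 and ARSH4 elements. A control lacking this region should give no more than a hundredth as many colonies, and a no-donor control reveals background resistance.

Evidence for the LB effect is confined to a single strain. To check it in the mutant, compare recipients from both media at the same density, first reducing the bacteria if they have become abundant.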